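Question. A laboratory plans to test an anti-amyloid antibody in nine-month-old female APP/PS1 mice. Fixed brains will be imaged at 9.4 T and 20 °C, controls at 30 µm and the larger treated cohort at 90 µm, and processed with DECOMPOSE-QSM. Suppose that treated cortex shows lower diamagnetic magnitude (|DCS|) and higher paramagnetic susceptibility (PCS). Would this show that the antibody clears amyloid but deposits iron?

Model answer. The two arms are measured on different grids, one of them coarser than the structures of interest. Whenever a signal is unmixed after fine detail has been lost, the estimated ingredients can depend on the grid, and need not all err in the same direction.

Most plaques are narrower than 70 µm and mainly diamagnetic. The treated arm's voxels dilute them and sample their fields poorly, which is probably why such scans shift the balance towards the paramagnetic side. An inert antibody could thus be credited with clearance and blamed for iron deposition.

Neither claim would be established. It is tempting to argue that cancellation within large voxels could only reduce both components, making any rise in PCS real. In this tissue, however, moving from 30 to 90 µm itself increases mean PCS as it decreases |DCS|.

The laboratory should acquire both arms near 30 µm. Failing that, it should crop the controls' k-space to 90 µm, preserving the field of view, and rerun unwrapping, background removal, per-echo inversion and decomposition with kernels of unchanged physical size. Averaging the finished maps would miss the reconstruction bias. Only differences that survive at equal resolution should be taken forward to amyloid and ferritin staining.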